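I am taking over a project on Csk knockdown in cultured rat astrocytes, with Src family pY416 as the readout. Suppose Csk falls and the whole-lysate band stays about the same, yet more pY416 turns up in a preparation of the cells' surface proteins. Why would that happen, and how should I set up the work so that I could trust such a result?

That pattern is established in embryonic mouse cortical neurons two days after transfection and plating. There, Csk knockdown increases the share of active kinase accompanying surface proteins and barely alters the total. Whether astrocytes do the same is something I have to test.

The cause is unsettled. Csk might restrain the kinases chiefly at the plasma membrane, so that a local activation gets diluted by unaffected kinase from the rest of the cell. Or kinase that was already active might bind surface proteins more. In either case, a lysate blot alone would miss it.

I'll start with replicate knockdown and scrambled pairs, plus cultures that receive no biotin.

1. I'll expose intact cells to 0.5 mg/mL sulfo-NHS-biotin in PBS at 4°C for 30 minutes, and quench twice using 50 mM glycine in PBS.
2. I'll extract with 20 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100 and EDTA-free protease and phosphatase inhibitors. Keeping SDS out is essential, since recovery depends on the kinases holding on to labeled proteins.
3. Following an hour on ice, I'll sonicate, centrifuge for five minutes at 5,000 × g and 4°C, and set aside input.
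4. The rest goes onto 1% streptavidin-Sepharose slurry for an hour at 4°C. I'll wash in 50 mM Tris, 150 mM NaCl and 2 M urea.
5. I'll probe both fractions for pY416 on one membrane, recording each signal and the pull-down-to-input ratio.

Given equal labeling, capture and loaded proportions, a higher ratio shows a larger surface-associated share, without choosing between the explanations.

Once I've confirmed that Csk drops and that pull-down pY416 exceeds the no-biotin background, I can decide. If neither signal rises, I'll report no detectable change, leaving open local changes in kinase that doesn't co-purify. If both rise alike, lysates will do. If the pull-down rises over a nearly steady input, I'll measure both throughout the project.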